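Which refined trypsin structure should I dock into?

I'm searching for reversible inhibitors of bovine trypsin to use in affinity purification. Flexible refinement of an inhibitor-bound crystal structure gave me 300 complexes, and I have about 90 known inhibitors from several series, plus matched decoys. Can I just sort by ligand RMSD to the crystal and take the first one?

Low RMSD doesn't guarantee good screening. You dock into the emptied site, so a complex with a backward ligand or missing salt bridge could win, while your closest match could trail the crystal.

Take roughly 25 with the best combined docking and protein-quality scores, and cluster their interaction fingerprints (try Jaccard distance 0.6). Dock your inhibitors and decoys into each cluster's leader, including one-member clusters, and into the crystal. Choose by early enrichment across series. The evidence comes from GPCRs, so save some inhibitors to check the choice for trypsin.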